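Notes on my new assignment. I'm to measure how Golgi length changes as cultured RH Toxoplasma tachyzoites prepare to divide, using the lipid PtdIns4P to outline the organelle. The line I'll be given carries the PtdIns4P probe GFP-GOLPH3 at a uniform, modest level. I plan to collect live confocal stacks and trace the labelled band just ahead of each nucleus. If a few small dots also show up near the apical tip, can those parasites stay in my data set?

Apical signal from a PtdIns4P probe rings a bell. In cultured RH tachyzoites, the tight binders P4M and FAPP1-PH often produce a bright apical spot of their own making when they are strongly expressed. It consists of undersized vesicles loaded with cargo meant for dense granules, one of the secretory organelles. With either of those probes, I would stain for the cargo protein GRA3 and compare bright, dim and untransfected parasites before believing the picture.

My line carries GOLPH3, though, which holds the lipid more weakly. In these same parasites it labels the Golgi and small apical vesicles, and cargo stays where it belongs except in the rare cell that is extremely bright. Uniform, modest expression puts me outside that exception. A few dots toward the tip are simply the expected pattern, so I have no reason to add a staining experiment or discard those cells.

I'll take the stacks as planned, keep the parasites with apical dots, and measure the Golgi band in each.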